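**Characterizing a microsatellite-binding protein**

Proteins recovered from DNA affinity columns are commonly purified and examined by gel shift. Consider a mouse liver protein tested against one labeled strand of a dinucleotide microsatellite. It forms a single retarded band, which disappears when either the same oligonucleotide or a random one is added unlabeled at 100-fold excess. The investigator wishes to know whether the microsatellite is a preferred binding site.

Most people would first call the protein nonspecific, or perhaps retry with less competitor. Smaller doses do help, because at 100-fold excess even a tenfold weaker ligand removes roughly nine tenths of the signal. Yet the finest titration cannot reveal a target missing from the tube, and here that target could be the opposite strand.

Begin instead with a panel containing each strand alone, the annealed duplex, and scrambles matched for length and composition. Include several repeat counts within a fixed length, as too few copies may bind poorly. Immobilize the DNAs at equal, low density and titrate protein by surface plasmon resonance, testing any fusion tag separately. Fit the equilibrium response to R = Rmax × P/(Kd + P), choosing protein concentrations P on both sides of the dissociation constant Kd. Dividing a scramble's apparent Kd by that of its repeat gives the fold preference, or a lower bound if the scramble barely binds.

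How often this uncovers strong selectivity is not known. Check a surprising result on a gel, using the best ligand, subsaturating protein and graded competitor.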